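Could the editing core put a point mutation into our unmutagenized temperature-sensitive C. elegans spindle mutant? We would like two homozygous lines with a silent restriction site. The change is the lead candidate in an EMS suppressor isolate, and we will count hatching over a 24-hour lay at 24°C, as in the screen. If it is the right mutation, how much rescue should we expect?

We can make the lines. Your forecast, though, depends on carrying a working condition from one background into another, with a readout that only registers above a certain level. Anything below that level looks like zero, however close it comes. People who label mouse neurons meet this when a dilution of activating vector that lights up the hippocampus leaves infected Purkinje cells dark, probably because those cells need more of it to trip the fluorescence on.

Here the isolate is the background known to work, and it may owe part of its survival to other EMS variants. Our lines will have only your change. They could match the isolate, but they could also hatch hardly any embryos at 24°C, making a correct candidate look wrong. We cannot give odds, as the evidence is thin.

Please add slightly less restrictive temperatures, where even half a degree can expose the effect. While we edit, test the parent at 24, 23.5 and 23°C, continuing down if necessary until survivors appear. Then assay both lines beside the parent and isolate over that range, with a thermometer next to the plates. We also suggest ordering a reversion in the isolate. If that loses rescue, and the new lines beat the parent only when cooler, you have a partial suppressor that the isolate needs.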